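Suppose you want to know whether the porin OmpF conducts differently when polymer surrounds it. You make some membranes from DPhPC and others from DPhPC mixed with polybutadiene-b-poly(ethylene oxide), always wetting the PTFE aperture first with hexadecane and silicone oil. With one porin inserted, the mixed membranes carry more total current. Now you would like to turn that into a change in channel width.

But how much of that current goes through protein? These hybrids are reported to leak when silicone oil is present, although they seal with plain hexadecane. Pure DPhPC is happy with either. So your identical preparation may have given you unequal seals, and a leak would masquerade as a wider channel. Start again with silicone-free equipment, use 4% hexadecane in pentane for both, and measure each baseline before adding protein. We have only qualitative evidence, for one short copolymer, so try both oils on both bare membranes. Then we can discuss width.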